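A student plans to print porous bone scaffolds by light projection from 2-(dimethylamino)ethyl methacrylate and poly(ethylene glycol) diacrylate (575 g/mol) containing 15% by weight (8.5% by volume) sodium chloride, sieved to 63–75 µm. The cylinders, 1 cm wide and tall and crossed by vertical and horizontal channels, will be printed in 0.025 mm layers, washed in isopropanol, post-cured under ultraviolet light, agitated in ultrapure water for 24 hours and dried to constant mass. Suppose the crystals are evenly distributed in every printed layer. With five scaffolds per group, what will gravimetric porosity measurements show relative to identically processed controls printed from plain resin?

The salt should dissolve and leave pores, making these scaffolds lighter for their size and more porous than the controls.

At 8.5% by volume, however, most crystals will not touch one another, so could they stay sealed in the polymer? That would require a matrix that is nearly impermeable to water and ions. Both components here are hydrophilic, and the cured network swells in water, allowing even isolated crystals to dissolve and diffuse out. The channels also shorten the escape route. For walls around a millimetre thick, a rough leaching time is several hours, so 24 hours of agitation in ample water should remove most of the salt.

The straightforward expectation therefore holds, and the salt-templated scaffolds will show higher gravimetric porosity. The gain should be up to roughly 8.5% of the wall volume, or about four percentage points overall if the channels occupy half the cylinder, with the exact figure depending on shrinkage during drying.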